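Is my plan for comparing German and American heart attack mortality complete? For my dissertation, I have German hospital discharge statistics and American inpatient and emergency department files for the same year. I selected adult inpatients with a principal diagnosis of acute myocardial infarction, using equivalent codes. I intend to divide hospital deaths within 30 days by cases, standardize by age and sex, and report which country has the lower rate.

You need that emergency file too. Germany normally bills a death soon after arrival as an inpatient stay, while an American hospital may bill it as an outpatient visit. Matching the codes therefore still penalizes Germany for recording more of its deaths. The omitted patients are a tiny fraction of American cases, but all of them died, so they can make up roughly a tenth of the deaths.

Keep your conventional rate, D/N, with D deaths among N inpatients. Then count E, the emergency department deaths without admission that have infarction listed first, applying survey weights if the files are samples. Recalculate American mortality as (D + E)/(N + E). Leave out emergency patients transferred onward, who should be inpatients elsewhere, and those sent home, whose infarction was probably ruled out.

Standardize both versions, hold transfer rules fixed, and present both ratios. As a check, the countries' shares of deaths on day zero should move closer together. Expect a smaller German excess, and remember that what remains may reflect severity, coding or length of stay rather than care.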